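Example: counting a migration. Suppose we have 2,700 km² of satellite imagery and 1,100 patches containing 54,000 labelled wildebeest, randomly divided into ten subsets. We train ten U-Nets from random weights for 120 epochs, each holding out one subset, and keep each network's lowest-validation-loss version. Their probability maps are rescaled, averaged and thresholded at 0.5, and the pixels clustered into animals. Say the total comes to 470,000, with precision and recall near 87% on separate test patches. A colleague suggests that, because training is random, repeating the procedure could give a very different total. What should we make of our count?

Random starting weights and data splits do make individual networks differ, so we should ask how much of that variation reaches the total. Each network learns from about 90% of the same large labelled set, and keeping its best validation version guards against a poor final epoch. The networks should agree on clear animals and disagree mainly on borderline ones.

We then average ten of them, which reduces the independent part of their variation by roughly the square root of ten, or about threefold. For illustration, if single networks gave totals varying by 5–10%, repeated ensembles would vary by roughly 2–3%. A very different total would require most of the ten to shift together, and fresh random starts give them no reason to do so.

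The separate test also shows that this particular ensemble works well. With precision and recall both near 87%, false detections and missed animals approximately balance. We can report about 470,000 wildebeest visible in the imagery, alongside those accuracy figures, and expect retraining to give much the same count.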